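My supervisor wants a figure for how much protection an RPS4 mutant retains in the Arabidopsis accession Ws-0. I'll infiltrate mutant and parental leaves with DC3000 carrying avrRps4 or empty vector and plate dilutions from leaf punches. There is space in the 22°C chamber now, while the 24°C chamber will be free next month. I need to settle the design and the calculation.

Would waiting for the warmer chamber buy me anything? It could in Col-0, where the knockout resists like wild type at 22°C but is fully susceptible at 24°C. Labs disagree on that result, so with Col-0 I would check both temperatures myself.

My plants are Ws-0, however, and that accession lacks the shift. Its RPS4 mutant keeps roughly tenfold protection at both temperatures, so either setting answers the question.

I'll grow mutant and parent together and infiltrate four-week-old plants with each strain at 5×10⁴ CFU/mL, counting on days 0, 2 and 4. For each genotype, I'll subtract the mean log₁₀ count with avrRps4 from the mean with empty vector. The mutant's value is its remaining protection, which I expect to be about one log. The parent's value minus the mutant's is RPS4's contribution. If the parent shows no protection, I'll troubleshoot before interpreting anything.

I'll take the 22°C space now and report the result as Ws-0 at 22°C.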